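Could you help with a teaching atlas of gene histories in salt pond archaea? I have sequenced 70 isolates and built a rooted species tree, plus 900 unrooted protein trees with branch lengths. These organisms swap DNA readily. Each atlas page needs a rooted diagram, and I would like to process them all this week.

Default reconciliation would often make a lone isolate look like the earliest branch, because heavy transfer drives roots tipward. Begin with minimal ancestor deviation (MAD) rooting, which uses branch lengths and assumes roughly comparable rates. Reconcile those trees against your species tree. For families with at most about 0.05 transfers per leaf (0.1 if the trees are nearly perfect), reroot by parsimony with loss 1, duplication 2 and transfer 5. Raising transfer from 3 helps even in habitual DNA swappers. Elsewhere, draw the MAD root, which withstands abundant transfer and tree error better.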